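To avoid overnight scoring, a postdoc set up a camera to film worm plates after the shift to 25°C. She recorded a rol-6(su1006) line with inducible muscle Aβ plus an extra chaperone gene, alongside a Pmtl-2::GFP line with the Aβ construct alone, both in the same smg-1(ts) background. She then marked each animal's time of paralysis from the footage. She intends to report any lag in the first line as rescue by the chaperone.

Film the chaperone line again beside an Aβ-only control that also carries rol-6(su1006) and the same smg-1 allele. Rolling looks like a disadvantage, yet Roller strains succumb to induced Aβ paralysis later than their intestinal GFP counterparts. Her present pairing could therefore show rescue from a chaperone that does nothing, and recording by camera does not separate marker from chaperone. Within each session, she should subtract the Roller control's median paralysis time from that of the chaperone line, and see whether the delay holds over at least three sessions.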